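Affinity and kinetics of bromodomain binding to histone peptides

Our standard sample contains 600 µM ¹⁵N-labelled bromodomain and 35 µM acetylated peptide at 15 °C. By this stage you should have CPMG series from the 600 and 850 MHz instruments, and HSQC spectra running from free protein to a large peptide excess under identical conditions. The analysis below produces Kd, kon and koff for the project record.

1. Check the final HSQC for weak pocket peaks, allowing for residual free-bound broadening. They suggest interconverting bound conformations and a high bound R2, which an equal-R2 fit mistakes for lower occupancy. Kd can then be around tenfold too high with |Δω| still correct.
2. Derive Kd from fast-exchanging titration peaks, because dispersion alone cannot reliably separate population from bound relaxation.
3. Hold pB at [S − √(S² − 4PL)]/(2P) to remove that ambiguity. Here P = 600 µM, L = 35 µM and S = P + L + Kd.
4. Float both states' R2 per residue and field in a Bloch-McConnell fit, since broadening varies by site. Use a common kex and one |Δω| in ppm per residue.
5. Record koff = (1 − pB)kex and kon = koff/Kd. Vary Kd and concentrations within their errors, which bound R2 can conceal.
6. Also record the conventional fit's koff and Kd, because evidence on the usual discrepancy is limited. Accept the constrained fit if χ² is no worse, shifts still match, and high bound R2 values coincide with weak peaks.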